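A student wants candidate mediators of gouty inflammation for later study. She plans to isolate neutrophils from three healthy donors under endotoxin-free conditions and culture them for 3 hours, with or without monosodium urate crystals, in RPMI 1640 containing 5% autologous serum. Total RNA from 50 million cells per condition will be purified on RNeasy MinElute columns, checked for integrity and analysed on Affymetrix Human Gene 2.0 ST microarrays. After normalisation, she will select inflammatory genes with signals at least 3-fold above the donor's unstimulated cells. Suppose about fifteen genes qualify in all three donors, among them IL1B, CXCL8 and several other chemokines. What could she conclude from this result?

The selection uses a fold-change cutoff across tens of thousands of transcripts with only three donors, so it is reasonable to ask whether noise could supply fifteen hits. For that to happen, the same genes would have to rise spuriously by at least threefold in three separate paired comparisons.

That is very unlikely. On these arrays, technical variation for an expressed gene is typically a few tens of percent, far short of threefold. Even if, as a generous rough estimate, 1% of genes passed by chance in each donor, independent errors would pass in all three at a rate of one in a million. Among about 25,000 genes, that gives well under one false hit.

A hybridisation artefact could be more consistent, but each gene's signal is summarised from many probes, and a probe's fixed bias is shared by the stimulated and unstimulated samples. Cross-hybridisation might blur two very similar chemokines, but it would not explain induction across distinct genes such as IL1B and CXCL8. Arrays also tend to compress large changes, so the true increases may be greater than those measured. Finally, these are the transcripts expected from activated neutrophils, and three hours is ample time for them to accumulate.

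She can conclude that, under these culture conditions, monosodium urate crystals reproducibly raise the mRNA levels of a set of inflammatory genes in human neutrophil preparations, including IL1B, CXCL8 and other chemokines. The pattern suggests that neutrophils meeting crystals could amplify inflammation through IL-1β and by recruiting more leukocytes. The roughly fifteen genes are a sound list of candidate mediators, which is what she set out to obtain, and her later work can examine which are released as proteins and contribute to gout.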